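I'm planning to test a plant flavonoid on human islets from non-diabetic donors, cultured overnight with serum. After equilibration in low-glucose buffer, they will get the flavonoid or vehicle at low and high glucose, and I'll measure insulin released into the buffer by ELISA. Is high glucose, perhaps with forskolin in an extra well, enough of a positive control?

Yes, it is. There is a control problem in cultured human islets, but it concerns phospho-Akt. After 90 minutes in serum, IGF-1 alone can leave that signal flat, while IGF-1 plus the sensitizer MSDC-0160 raises it. Results on that differ between labs, so people blotting for Akt should compare vehicle, each agent and both in their own islets.

You are measuring secreted insulin. Glucose triggers its release through metabolism, membrane depolarization and calcium entry, and forskolin amplifies release by raising cAMP. Islets give these responses without a sensitizer, whatever turns out to explain the Akt result.

Use replicate wells of similarly sized islets, and keep the vehicle concentration equal throughout. Normalize secretion to insulin content or DNA, then divide release at high glucose by release at low glucose. Compare flavonoid with vehicle within each donor, and repeat across donors, since preparations vary.

Go ahead with high glucose as your positive control, adding the forskolin well if you want a stronger response.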